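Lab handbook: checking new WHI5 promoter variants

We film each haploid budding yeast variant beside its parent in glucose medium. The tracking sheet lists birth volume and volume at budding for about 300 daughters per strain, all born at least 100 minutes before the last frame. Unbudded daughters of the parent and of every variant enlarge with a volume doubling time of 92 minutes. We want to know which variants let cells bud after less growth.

Daughters born equally large spend about equally long in G1 across doubling times of 86–124 minutes. Slower strains therefore add less volume, mimicking inhibitor loss. These strains all share one growth rate, so score volume as usual.

1. Calculate ln(budding volume/birth volume) for each daughter, because at equal growth rates this tracks G1 time.
2. Subtract parent medians from variant medians within shared birth-size bins, because small newborns normally wait longer.
3. Average the differences and compare with parent replicates, which reveal the noise. A clearly negative value indicates earlier budding.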